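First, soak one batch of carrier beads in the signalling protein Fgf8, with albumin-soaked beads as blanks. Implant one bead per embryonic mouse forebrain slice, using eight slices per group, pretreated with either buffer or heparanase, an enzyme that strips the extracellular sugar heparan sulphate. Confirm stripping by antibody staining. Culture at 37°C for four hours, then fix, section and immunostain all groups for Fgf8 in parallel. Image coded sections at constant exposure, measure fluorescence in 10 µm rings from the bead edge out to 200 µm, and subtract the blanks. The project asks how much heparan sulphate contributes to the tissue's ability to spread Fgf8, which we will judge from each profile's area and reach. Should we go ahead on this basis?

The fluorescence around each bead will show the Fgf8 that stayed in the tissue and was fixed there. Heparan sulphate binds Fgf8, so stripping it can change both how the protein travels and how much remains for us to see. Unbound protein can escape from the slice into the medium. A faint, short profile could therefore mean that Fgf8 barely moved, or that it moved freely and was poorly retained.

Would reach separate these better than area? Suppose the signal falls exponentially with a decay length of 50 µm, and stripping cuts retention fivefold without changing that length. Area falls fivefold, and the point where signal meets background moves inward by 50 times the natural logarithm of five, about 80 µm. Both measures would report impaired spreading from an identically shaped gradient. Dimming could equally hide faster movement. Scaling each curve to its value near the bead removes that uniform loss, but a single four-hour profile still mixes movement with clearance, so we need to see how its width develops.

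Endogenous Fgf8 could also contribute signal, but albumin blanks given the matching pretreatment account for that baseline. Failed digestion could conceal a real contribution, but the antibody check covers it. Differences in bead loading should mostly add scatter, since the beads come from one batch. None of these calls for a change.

Equal loading only tells us how the beads start, however. Will they still be equal sources after four hours in different tissues? If stripped slices let Fgf8 escape or degrade more readily, they may also exhaust the limited supply on the bead. We could then see a weak late gradient in tissue that had initially spread the protein very well. We cannot calculate the size of that loss from what we have. Nor could we safely divide it out afterwards, since a profile reflects the bead's earlier output too.

We should revise the plan before going ahead, fixing slices at one, two and four hours and recording unsaturated Fgf8 signal just inside the rim of every bead. We should judge the tissue only at times when those signals agree across treatments, and report profile shape separately from area so that dimming is not read as shorter travel. We can be fairly confident that this will expose a failing source. If the beads already differ at one hour, we will need to sample sooner.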